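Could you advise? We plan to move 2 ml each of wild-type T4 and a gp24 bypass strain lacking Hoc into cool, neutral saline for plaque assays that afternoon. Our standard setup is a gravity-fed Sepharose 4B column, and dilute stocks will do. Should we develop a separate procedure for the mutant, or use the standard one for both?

Treating unlike particles alike can mislead when a seemingly minor factor meets an added stress. Endosomal RNA sensing, for instance, hardly harms HeLa cells until their protein synthesis is also stopped. For your mutant, the troublesome addition is pumped hollow-fiber filtration, during which it can lose infectivity, possibly because Hoc is no longer there to support the head.

Your setup has no pump and no pressurized recirculation, so that stress never arises. Gravity size exclusion is already suitable for this strain.

Use the standard procedure for both. Equilibrate in the saline, run each on clean resin, collect the void-volume peak, and plate as planned.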